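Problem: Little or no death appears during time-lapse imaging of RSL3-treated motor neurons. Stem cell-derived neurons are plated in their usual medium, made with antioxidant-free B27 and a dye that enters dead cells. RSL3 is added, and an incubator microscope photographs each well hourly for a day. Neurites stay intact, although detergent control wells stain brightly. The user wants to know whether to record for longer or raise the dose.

First check the medium for β-mercaptoethanol (BME), which changing the B27 leaves in place. Although RSL3 inhibits GPX4 downstream of cysteine supply, this thiol can still mask the resulting ferroptosis. Wash the wells into BME-free medium and dilute the drug in that medium too. Image sister wells with and without BME across an RSL3 titration, giving each medium its own vehicle control to confirm that the cells stay healthy. Laboratories differ on whether they see this protection, so let that comparison decide for your cultures. Choose doses from the BME-free wells.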